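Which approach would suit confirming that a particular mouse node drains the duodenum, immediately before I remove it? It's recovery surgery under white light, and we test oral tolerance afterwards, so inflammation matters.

I'd use a tiny subserosal injection of sterile 1% Patent Blue V or isosulfan blue. Both show well under white light, reach the node within minutes and clear quickly, leaving little to sustain inflammation.

Inject about 0.5 to 1 µl into the duodenal wall with a fine glass pipette or 33G to 34G needle, keeping clear of the pancreas and bile duct. Pause before withdrawing, blot the site and keep the bowel warm and moist. Follow the blue lymphatic under the scope and take the first node it enters, since downstream nodes can colour soon afterwards. Give shams the same injection and handling, and allow both groups the same recovery before feeding antigen.

Fast Green is a reasonable substitute if you already stock it. To avoid puncturing the bowel altogether, gavage 100 to 200 µl of olive oil one to two hours beforehand and follow the milky lymphatics from the duodenum. That is less specific, because jejunal vessels fill too. Avoid carbon inks in recovery animals, since carbon persists in macrophages.

Practise on a couple of terminal mice to learn the timing and see whether more than one node drains the segment. If the blue spreads too widely to tell, check in another terminal mouse with 10 µl of Chinese calligraphy ink, which stays local and drains within seconds (India ink may not drain). Repeat the tracing at the endpoint as well, because lymphatics can reconnect to neighbouring nodes within weeks.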